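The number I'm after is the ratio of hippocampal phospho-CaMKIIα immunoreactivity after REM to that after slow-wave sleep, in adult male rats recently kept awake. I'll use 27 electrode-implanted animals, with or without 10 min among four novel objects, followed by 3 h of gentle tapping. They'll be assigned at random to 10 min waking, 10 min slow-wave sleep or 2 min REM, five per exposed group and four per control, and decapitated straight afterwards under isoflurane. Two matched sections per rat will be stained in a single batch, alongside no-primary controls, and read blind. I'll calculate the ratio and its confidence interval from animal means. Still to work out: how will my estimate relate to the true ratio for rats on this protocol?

Chance differences in baseline protein could separate groups this small, but random assignment gives them no preferred direction, and they belong to the scatter that the confidence interval describes. Assuming a rough 20% variation between rats, five per state gives a standard error of about 13% on the ratio, and four gives about 14%. Chance could therefore mimic a 15% effect, but rarely a doubling.

Timing also deserves a look. CaMKIIα phosphorylation can change within seconds to minutes, while isoflurane induction and brain removal take roughly a few minutes, comparable to the 2 min of REM. A brief state difference could fade during collection. That would matter for a claim about phosphorylation in the sleeping brain, but the target here is immunoreactivity after this protocol, which includes the same anaesthesia and collection for both states.

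The estimate should therefore centre approximately on the true ratio for rats on this protocol, with sampling error as its main limitation. Exposed and control ratios should be calculated separately on the log scale, after subtracting no-primary background. On the assumed variation, the 95% intervals will extend by a factor of roughly 1.3 to 1.4 in either direction.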